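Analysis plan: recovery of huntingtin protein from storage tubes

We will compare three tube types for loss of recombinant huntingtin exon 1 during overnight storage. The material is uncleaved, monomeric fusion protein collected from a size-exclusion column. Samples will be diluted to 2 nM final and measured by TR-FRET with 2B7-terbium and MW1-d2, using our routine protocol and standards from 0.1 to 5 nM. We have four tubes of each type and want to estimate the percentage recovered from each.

The 2B7/MW1 pair measures soluble huntingtin by binding the N-terminus and the polyglutamine tract of the same molecule, and our analyte is monomeric. We will therefore keep the routine dilution.

Low nanomolar samples become a problem when recombinant aggregates are measured by MW8/MW8 TR-FRET. That assay has a floor of roughly 40 nM in monomer equivalents and calls for several hundred nanomolar in the well. Its floor does not apply to soluble huntingtin assays, and adopting such a high concentration here would put every sample far above our standards.

For each well, we will divide the 665 nm signal by the 615 nm signal and subtract the mean blank ratio. We will interpolate concentrations from the standards on the same plate, confirming as usual that samples fall within the curve and exceed the blank mean by more than three standard deviations. Recovery will be the stored concentration divided by that of a freshly prepared reference, multiplied by 100. We will report the mean and confidence interval for each tube type, treating individual tubes as the replicates.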